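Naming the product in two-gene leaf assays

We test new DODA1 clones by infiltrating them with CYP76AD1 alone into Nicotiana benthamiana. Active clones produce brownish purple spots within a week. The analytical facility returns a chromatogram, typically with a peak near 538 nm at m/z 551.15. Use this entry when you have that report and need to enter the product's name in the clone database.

1. Treat gomphrenin I as the provisional product. With no glucosyltransferase supplied, a leaf enzyme probably glucosylates betanidin at position 6, whereas betanin requires position 5. Support is limited, so verify the assignment.
2. Send the facility both gomphrenin I and betanin standards. This matters most, because mass, glucose loss and absorbance cannot distinguish them. Gomphrena globosa flowers and beetroot are the respective sources.
3. Submit several leaves and harvest dates, because proportions shift. Include untreated leaf for background and a control with an added 5-O-glucosyltransferase, which should give betanin.
4. Extract frozen powder on ice to limit degradation, using 10 microliters per milligram of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid.
5. Request C18 separation with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. The standards must resolve for a retention match to count.
6. Have each standard spiked separately, since leaf extract can shift retention. Record the compound that increases the peak without splitting it.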